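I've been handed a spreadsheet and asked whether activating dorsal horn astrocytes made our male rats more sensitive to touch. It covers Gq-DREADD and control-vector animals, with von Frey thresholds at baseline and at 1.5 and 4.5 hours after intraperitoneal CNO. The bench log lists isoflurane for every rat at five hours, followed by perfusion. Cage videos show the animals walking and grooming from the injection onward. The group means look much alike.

My first thought on seeing isoflurane is timing. Anesthesia during the first minutes of activation can prevent hypersensitivity, apparently by removing the touch and movement that push nociceptive synapses toward strengthening. These rats were moving then, and went under only after the last measurement, so that cannot explain similar means.

I'll analyze this normally. I'll calculate each rat's change from baseline, subtract the control mean from the DREADD mean at each time, and report confidence intervals. If those include zero, I'll report no detectable effect and check receptor expression in the tissue.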